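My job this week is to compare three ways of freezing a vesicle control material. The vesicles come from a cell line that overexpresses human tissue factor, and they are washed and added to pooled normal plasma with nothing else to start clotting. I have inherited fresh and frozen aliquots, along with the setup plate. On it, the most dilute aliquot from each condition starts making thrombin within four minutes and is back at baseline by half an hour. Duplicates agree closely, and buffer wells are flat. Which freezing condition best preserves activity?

Curves like these arise when tissue factor on the vesicles binds factor VIIa and produces factor Xa quickly enough to outrun the plasma's inhibitors. Thrombin rises, peaks and is then neutralized. The software needs that final tail to subtract the signal from thrombin bound to alpha-2-macroglobulin.

With weak vesicles, such as those from healthy blood, tissue factor pathway inhibitor can delay the burst until the tail falls outside the recording. Duplicates scatter, the peak reads too high, and the endogenous thrombin potential cannot be calculated. For those samples I would block the inhibitor with antibodies, using plasma drawn into low-contact-activation tubes.

My vesicles are rich in tissue factor, however, and even the weakest dilution finishes in half an hour. There is nothing to rescue, so I will use the existing pool untreated.

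1. I will thaw one lot of plasma for the whole comparison and thaw all the frozen vesicles in the same way.
2. I will dilute fresh and frozen material over the range used on the setup plate, matching them by starting volume.
3. Each duplicate well will get 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. I will add no phospholipid, because the vesicle membrane is part of what freezing might alter.
4. I will include buffer blanks and calibrator wells made with that same plasma.
5. I will warm the plate for 10 minutes, add calcium and fluorogenic substrate, and record for 90 minutes.
6. After the routine look at blanks, tails and duplicates, I will compare lag time and peak with those of fresh material at each dilution.

The dilution series will show whether the response has saturated, which could hide a loss of activity. I will repeat the comparison with independently frozen aliquots and recommend the condition that stays closest to fresh material. A rise in activity also counts as a change, since freezing can disrupt membranes.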